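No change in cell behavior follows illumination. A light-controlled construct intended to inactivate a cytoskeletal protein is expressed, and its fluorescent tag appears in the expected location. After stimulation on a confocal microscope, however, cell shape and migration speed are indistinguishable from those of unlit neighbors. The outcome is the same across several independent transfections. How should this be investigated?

First establish whether the construct actually switches under your illumination, because correct localization shows only that it is expressed and targeted. The likeliest explanations are inadequate switching, endogenous protein covering the loss, and an insensitive readout.

Measure the molecular event directly by imaging every few seconds for release, recruitment or clustering, with a red tag on the part that should move. For a LOV or CRY2 system, start with 458 or 488 nm light at a few microwatts, measured at the objective, and test a roughly hundredfold range. Repeat the pulses every five to ten seconds throughout the assay. Common LOV2 switches reset in about a minute and CRY2 within several minutes, so one scan wears off long before migration changes. Illuminate the whole cell initially, since diffusion replenishes a small spot. If yours is an AsLOV2-Zdk2 split protein, the halves can rejoin between pulses, so try shorter intervals or the slow-rebinding V416L variant.

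Also check that the neighbors really are unlit. Transmitted light, GFP imaging and scatter can switch the entire field, making both groups look alike. Find cells using red light and compare them with a separate dish kept dark. If nothing switches at any dose, sequence the plasmid, confirm that all components and any required chromophore are present, and test a proven translocation reporter on the same microscope. If the reporter works, revisit your linkers or insertion site. A photocleavable PhoCl or PhoCl2c insert may not release promptly even under tension, so if you use one and the fragments stay together, consider AsLOV2-Zdk2, which bears load in the dark and separates in weak blue light.

If switching works, the endogenous protein or a paralog is probably doing the job. Express a resistant construct in knockdown or knockout cells and confirm rescue in the dark. The depletion alone is a valuable control, because if it leaves shape and speed unchanged, those are poor readouts for your tool.

In that case, measure something closer to the protein's function, such as retrograde flow, traction or adhesion turnover, in the same cell before, during and after light. Include a light-insensitive mutant to control for photodamage. If the construct switches but stays functional, fall back on a degron or a suitable fast inhibitor.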